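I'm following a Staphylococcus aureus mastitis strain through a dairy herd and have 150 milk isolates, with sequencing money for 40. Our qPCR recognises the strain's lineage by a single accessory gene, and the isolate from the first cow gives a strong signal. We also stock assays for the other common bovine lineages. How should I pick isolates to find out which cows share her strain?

Keep each negative until you can show it belongs elsewhere. Near-identical isolates can differ in an accessory gene, so the first cow's result cannot vouch for the whole clone. This happens with lmo1118 in Listeria, though your marker may be stabler.

Using known positives and negatives at equal DNA input, set Ct cutoffs just beyond the early true positives. Run negatives through your other lineage assays, commonest first, and eliminate only unambiguous positives. Confirm the species of the leftovers and sequence them with a spread of target positives. Judge matches genome-wide, and check their reads for marker loss.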